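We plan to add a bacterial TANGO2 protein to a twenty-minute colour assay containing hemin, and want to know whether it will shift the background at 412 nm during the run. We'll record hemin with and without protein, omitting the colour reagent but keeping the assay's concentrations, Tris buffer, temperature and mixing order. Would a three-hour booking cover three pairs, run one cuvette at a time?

A brief look at a potentially slow process often misleads, since whatever happens late is scored as absent. Impatiens buds seem untransformable after the usual few days with Agrobacterium, though six days work, for reasons unknown. Similarly, TANGO2 proteins can need over four hours to show a peak with ferric hemin, and testing whether they bind takes six dark hours with and without 5 mM DTT.

That error requires a conclusion extending beyond the time observed. Yours concerns only the same twenty minutes under the same conditions. Later binding may well occur, but cannot affect a finished run.

So yes, book three hours. Record your six cuvettes for twenty minutes each in the assay buffer, and report the difference at 412 nm as the background for that interval.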